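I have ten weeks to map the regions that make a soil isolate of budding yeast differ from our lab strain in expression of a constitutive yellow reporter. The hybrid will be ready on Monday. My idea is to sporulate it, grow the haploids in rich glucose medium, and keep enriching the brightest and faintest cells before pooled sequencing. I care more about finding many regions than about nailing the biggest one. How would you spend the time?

I'd spend the early weeks on recombination. In yeast reporter crosses of this sort, you get considerably more loci from three meioses than from one, and enriching twice more won't buy them back. Enrichment mostly heightens existing peaks, sometimes adding minor ones, because it keeps selecting the same long stretches of linked alleles.

Get at least half of the hybrid cells sporulated, purify the spores, and reserve a portion. Let the remainder mate overnight on YPD, sporulate them, and do both once more, leaving brightness unselected throughout.

Then gather over a million haploids of one mating type from both the reserved and the final populations. Within the middle 80% for size, sort 100,000 from either 5% extreme of size-corrected signal. Sequence those along with randomly sorted cells, which give you a false discovery rate.

The reserved cells matter because the payoff isn't consistent between labs. With that rate held equal, you should see clearly more peaks in the final population. Stay with three meioses if you do, and favor replicates next time if you don't. Start sporulating on Monday, and re-sort only with whatever time is left after the third meiosis.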